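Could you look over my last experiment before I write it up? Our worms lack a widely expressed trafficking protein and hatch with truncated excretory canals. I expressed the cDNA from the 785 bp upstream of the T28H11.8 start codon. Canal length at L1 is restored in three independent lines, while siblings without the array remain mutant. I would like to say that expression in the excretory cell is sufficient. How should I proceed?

Go ahead with that claim. Rescue at hatching is hard to assign when it comes from pgp-12 or glt-3, because those promoters are also active in other embryonic tissues while the canals grow. Your fragment is the one I would have suggested in that case, since its expression has been detected only in the excretory cell, embryos included. Its late onset would have complicated a failure, but you obtained rescue. Plot each line beside its nontransgenic siblings, specify the fragment in your methods, and report cell-autonomous rescue.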